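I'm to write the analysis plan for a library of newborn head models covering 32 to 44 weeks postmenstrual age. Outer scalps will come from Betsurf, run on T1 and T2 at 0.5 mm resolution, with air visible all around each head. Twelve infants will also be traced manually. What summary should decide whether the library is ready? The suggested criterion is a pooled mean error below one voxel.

Cropping would normally be my first fear, but air all around the head means that the scalp is complete.

I'm less easy about approving a combination of inputs without asking whether each one helps. A faint view of a border may spoil what a crisp view would have found unaided, and if it does so only in places, averaging will bury the damage. My crisp view is T1. The faint one is T2, which probably drags parts of the surface off the skin. The mean could stay just under 0.5 mm while patches lie a centimetre out, and I would certify faulty models.

So the analysis has to choose a method as well as grade it. In neonates, supplying T2 can roughly double Betsurf's mean scalp error and raise its 95th percentile by still more, with no safe age in our range. Those sizes rest on little evidence, so I need our own figures.

I'll start from automatic T1 thresholding, which should give a mean like T1-only Betsurf's and a much lower maximum, and run the latter as comparator. I'll spread the tracings over four ages and have other raters repeat two to establish the error floor. Then I'll measure nearest-boundary distances in both directions and plot each infant's mean, 95th percentile and maximum against age. Among methods with similar means, the smallest tail wins.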